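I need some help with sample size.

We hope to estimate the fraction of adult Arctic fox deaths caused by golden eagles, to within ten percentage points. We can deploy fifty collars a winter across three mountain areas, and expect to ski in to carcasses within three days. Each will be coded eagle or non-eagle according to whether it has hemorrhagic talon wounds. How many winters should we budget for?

**Reply**

Your coding treats "no sign left" as "did not happen". If signs decay before inspection, that error always runs one way, and more observations merely narrow the interval around the wrong value. Birds can reduce a fox to skin and bone in four hours, so extra winters would buy you a precise underestimate. There is no established factor for correcting it.

Change the examination before fixing the duration. Begin by opening the mouth, where feathers may survive the loss of the wounds, probably after the fox has bitten its attacker. Note jaw closure, photograph the feathers and store them dry for identification. Then skin the nape and shoulders for talon punctures that bled. Neither a whole skull nor severed ribs justifies "non-eagle", since eagles can leave both.

Code bleeding talon wounds as eagle, eagle feathers in the mouth without signs of another killer as probable, and feeding damage alone as undetermined. Use the first winter as a pilot, calculate the fraction with and without probable cases, and budget from the number of diagnosable deaths. If many stay undetermined, spend on faster recovery and cameras before adding winters.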